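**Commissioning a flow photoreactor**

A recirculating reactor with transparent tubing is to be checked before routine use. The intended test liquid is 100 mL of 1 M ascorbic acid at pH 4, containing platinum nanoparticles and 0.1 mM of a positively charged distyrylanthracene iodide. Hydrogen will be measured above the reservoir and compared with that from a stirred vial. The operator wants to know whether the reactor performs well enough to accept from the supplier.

Establish that the test liquid works before using it to assess equipment. Although molar ascorbic acid might be expected to salt out a large organic cation, one dye of this class remains dissolved at 0.1 mM and forms no detectable hydrogen. Only its aggregates catalyse the reaction, so an operator could spend days searching for a leak that does not exist.

For that dye, include 2.5 mL of 1 M sodium iodide in the final 100 mL, with about 8 µM platinum as 3 nm particles. Let the aggregates form quickly. Do not heat the batch to 95 °C and cool it overnight, as this reduces output about tenfold.

Qualify the dye in hand on a small scale, using one salted vial and one given equal water. Look for brighter emission under ultraviolet light and greater scattering, then measure hydrogen after nitrogen purging, with stirring under white light at 100 mW/cm².

Circulate the active formulation and check that the particles remain suspended rather than collecting in tubing or filters. Accept or reject the reactor by comparing it with a vial from that same active batch, allowing for the light each receives.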